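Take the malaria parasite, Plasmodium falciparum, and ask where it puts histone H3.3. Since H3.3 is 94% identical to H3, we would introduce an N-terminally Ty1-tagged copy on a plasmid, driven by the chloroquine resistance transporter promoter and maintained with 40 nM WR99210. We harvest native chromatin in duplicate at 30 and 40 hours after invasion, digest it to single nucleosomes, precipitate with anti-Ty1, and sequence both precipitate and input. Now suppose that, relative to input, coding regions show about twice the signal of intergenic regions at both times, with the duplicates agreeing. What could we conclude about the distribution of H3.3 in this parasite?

My first thought is that this genome invites composition artefacts, because its intergenic DNA approaches 90% AT and is both digested more readily and amplified less efficiently than coding DNA. But the input comes from the same digest, so differences in nucleosome occupancy and nuclease survival are already in the denominator, as are mapping losses. What might not cancel is library preparation, if the scarce precipitate receives many more PCR cycles than the input. That extra bias would have to halve intergenic recovery to explain the whole result. With matched amplification suited to AT-rich DNA, I wouldn't expect anything so large, and qPCR on a few unamplified samples would check it.

Next I wonder whether the plasmid puts H3.3 where it doesn't belong, since a borrowed promoter and variable copy number change both dose and timing. To create this pattern, the extra protein would need to be abundant enough to overwhelm normal deposition, and then favour coding regions. Histones are among the cell's most heavily produced proteins, and this is a moderate promoter, so the tagged copy is probably a minority competing with endogenous H3.3 for the same chaperones. Any spillover into general replication-coupled assembly should mostly flatten the ratio to input. The similarity to H3 doesn't trouble the precipitation either, because the antibody recognises Ty1.

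I would therefore conclude that H3.3, as reported by the tagged copy, is preferentially incorporated into coding regions at both 30 and 40 hours, at roughly twice the intergenic level per recovered nucleosome. That is a relative enrichment, so it doesn't mean intergenic regions lack H3.3 or tell me what fraction of nucleosomes carry it. Nor does it establish a link to transcription, or separate a preference for coding sequence from a preference for its higher GC content.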